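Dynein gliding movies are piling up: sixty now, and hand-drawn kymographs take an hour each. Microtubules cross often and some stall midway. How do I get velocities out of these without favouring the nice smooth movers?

Track every filament automatically, and report speed while moving separately from time spent stalled. I'd use FIESTA, which was built for gliding assays.

1. Tune the settings on three movies, including a messy one, then fix them and batch all sixty. Set the maximum linking distance to about twice the fastest movement per frame.
2. Drop frames where filaments cross and keep the segments on either side. You don't need to preserve identity to measure speed.
3. Exclude only on criteria such as touching the edge or lasting under five frames. Filtering on smoothness or distance travelled removes the stallers.
4. Calculate velocity over a fixed time window, long enough for a typical mover to travel two or three pixels. Set the stall threshold from the apparent speed of immobile filaments, ideally without ATP.
5. Report overall velocity including stalls, moving velocity, fraction of time stalled and fraction of filaments that never move. Weight segments by duration, and use independent experiments for error bars.
6. Validate against kymographs of about twenty randomly chosen filaments, checking especially those the tracker lost.

TrackMate in Fiji is a good alternative for short, sparse filaments. If crossings defeat both, randomly pick ten filaments from each movie's first frame, trace their paths on a maximum projection and let a macro make the kymographs. For future movies, use a third as many microtubules.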